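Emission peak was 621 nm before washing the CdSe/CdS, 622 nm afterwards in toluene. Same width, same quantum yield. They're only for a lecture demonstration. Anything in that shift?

No, your dots are fine. A 1 nm shift is within the usual uncertainty of locating an emission peak, and a change of solvent or concentration can move it that much too. The unchanged width and quantum yield are good evidence that the wash did no harm.

Store them tightly capped in glass, in the dark, with a PTFE-lined cap. For the lecture, use a 365 or 395 nm torch pointed away from the audience, and dilute until the whole vial glows evenly.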